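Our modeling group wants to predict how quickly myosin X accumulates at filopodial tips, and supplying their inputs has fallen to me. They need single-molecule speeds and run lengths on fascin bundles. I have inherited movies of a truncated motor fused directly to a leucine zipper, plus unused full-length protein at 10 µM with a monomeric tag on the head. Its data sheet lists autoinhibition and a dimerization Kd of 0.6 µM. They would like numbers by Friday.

The prediction depends most on which protein I measure. A fusion that disturbs the native antiparallel coiled-coil can lose half its speed or more on bundles, and the model would inherit that error. I need native runs before trusting those movies.

The full-length protein looks hopeless only if I assume equilibrium, which gives about 2% dimer at 7 nM. The stock is about 84% dimer, and neither Kd nor a guessed off-rate tells me how soon those pairs vanish. Loaded promptly, myosin X provides enough active dimers without cargo, despite autoinhibition.

I will set up the bundles first, dilute from 10 µM to 7 nM separately for each chamber, load instantly, and film at 5–10 frames per second in 1 mM ATP. Since slow dissociation is unproven, I will track runs per actin length per minute in unbleached fields and include an aged dilution.

The modelers will get native speeds and run lengths. I will warn them that my run frequency is no cellular recruitment rate, because the active dimer fraction is unknown.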